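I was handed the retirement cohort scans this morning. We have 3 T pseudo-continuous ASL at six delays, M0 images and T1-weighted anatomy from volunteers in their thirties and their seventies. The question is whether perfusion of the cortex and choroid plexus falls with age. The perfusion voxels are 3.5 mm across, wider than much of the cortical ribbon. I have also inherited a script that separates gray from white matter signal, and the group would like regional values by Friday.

What else is in these voxels? There is plenty of CSF, and the script assumes it contributes nothing. But labeled water reaches it and lasts, given a T1 near 4.3 s. I would be inflating cortex by roughly 10% and plexus by roughly 30%. Older brains have more CSF, so that could distort the age effect itself.

I need three columns. After fitting and subtracting the arterial component, I will solve ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF by least squares in 5×5 patches at every delay, using gray, white and CSF fractions (p) resampled to the ASL grid. The pure gray signal, mGM, then goes into the Buxton fit. I must confirm that the plexus is segmented as gray matter.

Could mCSF give me blood–CSF exchange too? It cannot, because arteries crossing the fluid contaminate it even after subtraction.

The accuracy gain rests on simplified simulations, so I will also run the old script and map the difference. My values should drop mainly beside sulci and ventricles.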